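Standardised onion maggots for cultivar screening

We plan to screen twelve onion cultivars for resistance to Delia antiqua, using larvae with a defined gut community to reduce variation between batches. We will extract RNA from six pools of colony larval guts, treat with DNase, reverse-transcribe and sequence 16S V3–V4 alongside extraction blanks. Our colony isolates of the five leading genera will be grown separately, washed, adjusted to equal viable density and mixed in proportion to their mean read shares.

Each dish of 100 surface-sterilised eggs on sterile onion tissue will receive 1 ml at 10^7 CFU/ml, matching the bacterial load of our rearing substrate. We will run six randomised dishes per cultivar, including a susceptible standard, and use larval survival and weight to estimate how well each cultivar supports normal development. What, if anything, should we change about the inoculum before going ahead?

Your sequencing and your mixing use different units. Reads from reverse-transcribed 16S mostly count ribosomes, whereas you will dispense viable cells. A large, rapidly growing bacterium can hold many times more ribosomes than a small or slow one, so a genus with half the reads might be a modest minority of the cells. Adjusting cultures to equal viable density does not undo that. You risk overrepresenting fast growers and leaving a numerous but quieter genus out of the top five, although labs comparing RNA and DNA profiles report mixed results on this skew.

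The other obvious worries are reasonably covered. DNase deals with genomic carryover, blanks expose reagent contaminants, six pools smooth individual variation, and washing removes spent medium. I would also leave the total dose alone. It matches your rearing substrate, and bacteria that grow on onion will probably reach a ceiling set by the tissue. Adding more is unlikely to improve colonisation much and could hasten rot.

That growth may wash out some errors in the starting ratio, but it cannot restore an omitted member, and hatchlings will meet something close to what you applied. Nor is more of a dominant genus necessarily better for them. Some tissue softening probably helps young maggots feed, while heavy decay could harm them or break down the very defences you want to compare. A skewed mixture could therefore give highly repeatable results that partly rank cultivars by their response to those bacteria. Randomisation and a susceptible standard would not reveal this, since every dish gets the same mixture. I am sure about the mismatch in units, but much less sure how far it would move your rankings.

I would extract DNA from the same six pools and choose both the genera and their proportions from DNA read shares, corrected for 16S copy number. That is still approximate, but it is closer to cell abundance. Then, because you want to measure normal development, run one pilot on the susceptible standard comparing the mixture with a rearing-substrate wash at the same bacterial load. If survival and weight are comparable, fix the recipe and go ahead with the twelve cultivars.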